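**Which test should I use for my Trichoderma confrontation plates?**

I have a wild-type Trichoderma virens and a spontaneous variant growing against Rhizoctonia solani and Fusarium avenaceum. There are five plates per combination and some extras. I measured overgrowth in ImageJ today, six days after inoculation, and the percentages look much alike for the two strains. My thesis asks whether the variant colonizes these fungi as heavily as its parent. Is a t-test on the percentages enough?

**Best answer**

That test would address surface spread only. Trichoderma can invade along the agar underneath a colony, and one strain can build more mycelium over the same area. No analysis of your percentages can recover that growth. Keep the plates and measure Trichoderma DNA per colony by absolute qPCR.

1. Save the photographs as a secondary measure and record sporulation, since spores and dead cells also contain DNA.
2. Cut vertical sections through the contact zone of your extras. Evidence on invasion routes is limited and they vary by host, so look for yourself. Fluorescent strains help if you have them.
3. **Collect all the mycelium within the pathogen's outline.** This step matters most. Include the Trichoderma on top and the layer against the agar, and leave whatever is outside. Plugs and light scrapes can miss uneven or buried growth.
4. Weigh, freeze and homogenize each harvest separately, and extract DNA from a weighed portion.
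5. Amplify with Trichoderma-specific primers. The target must have equal copy number in parent and variant, ideally one per genome. Check that each pathogen alone gives no signal, and dilute extracts to test for inhibition.
6. Run tenfold dilutions of a known standard and fit Cq = a + b × log10(copies). Aim for an efficiency, 10^(−1/b) − 1, of about 90–110%. Each sample reaction contains N = 10^((Cq − a)/b) copies.
7. Calculate copies per colony as N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Avoid relying on Trichoderma's fraction of the DNA, which climbs even if the pathogen merely declines.
8. Now run your t-test on log10 copies, separately for each pathogen, with one value per plate. Report the mean difference d as a 10^d-fold change with its confidence interval, since a nonsignificant result does not establish equality.

This compares colonization. Claims about parasitism, killing or protecting plants would need their own evidence.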